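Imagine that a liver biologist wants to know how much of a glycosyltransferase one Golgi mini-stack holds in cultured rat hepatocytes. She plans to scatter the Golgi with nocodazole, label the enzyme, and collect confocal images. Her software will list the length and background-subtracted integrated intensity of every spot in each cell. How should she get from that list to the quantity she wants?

The software lists spots, and a spot need not be one stack. Nocodazole can leave mini-stacks paired in cultured endothelial cells, though results differ from lab to lab. In hepatocytes this is a possibility to check.

Let a cell contain N objects with total signal T, and let a fraction f be pairs and the rest singles. The number of stacks is

S = N(1 − f) + 2Nf = N(1 + f).

The mean per object is therefore

T/N = (1 + f) × T/S.

If f were 0.2, the obvious average would be 20 percent too high. This holds whatever brings the stacks together. Since f is not established, no fixed divisor is justified.

Two similar stacks lying end to end should have about twice the length and signal of one. She should therefore plot unbinned length against intensity, gauge blur with beads, and look for such a second population. Large singles can mimic it, so a subset needs super-resolution or electron microscopy. One narrow population of confirmed singles gives S = N. A broad continuum calls for per-object values or counts of resolved stacks.

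If pairs are confirmed, the first estimate to try gives an object of length L the count

n = max(1, round(L/l)),

where l is the single-stack length calibrated in her hepatocytes. Rounding is to the nearest integer, because with l near the median, rounding up would call about half the singles pairs. The amount per stack is then estimated as T/Σn.

The algebra does not establish that these counts are accurate, and every large single scored as two pushes the answer down. She should compare with single-sized objects alone, vary l and the segmentation threshold, and state her measured pair fraction. Unless her check supports a stack count, she should report T/N and label it per object.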